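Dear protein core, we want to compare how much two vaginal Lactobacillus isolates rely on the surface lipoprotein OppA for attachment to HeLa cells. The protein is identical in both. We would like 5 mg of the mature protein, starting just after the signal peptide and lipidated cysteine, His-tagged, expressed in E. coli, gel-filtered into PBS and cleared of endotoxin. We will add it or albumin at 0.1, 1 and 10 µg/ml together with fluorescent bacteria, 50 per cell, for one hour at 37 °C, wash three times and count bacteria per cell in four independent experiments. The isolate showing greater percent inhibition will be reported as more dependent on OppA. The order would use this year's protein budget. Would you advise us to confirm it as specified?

The construct looks sensible. Removing the signal peptide and lipidated cysteine should favor a soluble protein, gel filtration removes aggregates, and endotoxin clearance limits effects on the HeLa cells. Because the sequence is identical, one preparation serves both isolates, and 5 mg is ample. Your top dose is about 170 nM, assuming a typical OppA of 60 kDa, which might be low for a weak interaction, but you would have enough material to raise it.

The harder question is whether percent inhibition would measure dependence. That requires the added OppA simply to occupy sites on the HeLa cells. In your design it also spends an hour with the bacteria, and removing the lipid anchor doesn't necessarily stop it binding them. Lactobacillus surface proteins, particularly basic ones, can reassociate with the negatively charged cell wall. OppA bound there could add attachment sites or clump the bacteria, offsetting inhibition or even increasing the counts.

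Would that cancel out between isolates? It need not, because rebinding would depend on their teichoic acids, exopolysaccharide and other surface proteins, which can differ even when OppA is identical. Albumin would not control for it, and three washes would not remove bacteria attached through such a bridge. An isolate that relies heavily on OppA but also captures it well could thus look less dependent in all four experiments. I can't say that this will happen, but the planned readout could not distinguish it from the conclusion you intend to report, and you would have no budget left.

I would therefore not confirm the order as specified. Ask for a small pilot batch, and compare your simultaneous addition with pretreating only the HeLa cells and pretreating only each isolate, washing away free protein before mixing. Release the remaining budget if pretreating the cells inhibits attachment, and use that format for the comparison if pretreating the bacteria changes their binding. Report the outcome as sensitivity to OppA competition, since other adhesins may share the blocked sites. I am fairly confident that the present design cannot securely rank dependence, although whether rebinding occurs in your isolates remains open.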